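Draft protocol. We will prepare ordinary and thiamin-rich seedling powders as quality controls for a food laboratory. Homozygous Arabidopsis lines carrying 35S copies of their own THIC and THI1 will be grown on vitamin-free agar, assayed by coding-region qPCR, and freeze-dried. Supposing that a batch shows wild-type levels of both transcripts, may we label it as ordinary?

Comments. Thiamin carried over from the medium would be most reviewers' concern, but your agar contains none.

My concern is that the label rests on a composite measurement, in which one part's response can be muffled or reversed by another's. In rubber-hand experiments, a wrong-sided hand reduces the sense of ownership without much altering felt touch, and averaging the two can hide the reduction.

Your composite contains transgene RNA and native RNA. A drop in the latter would make an active line look inactive, so enriched powder could go out labelled ordinary.

In plants with both constructs, free thiamin can exceed ten times normal while neither total is raised. Native THIC and THI1 both seem to be downregulated, despite THI1 having no riboswitch. Please revise as follows.

1. Collect RNA and metabolite samples together at a set time of day.
2. Add a transgene-specific assay for each gene, and verify that wild type is negative.
3. Measure free thiamin, monophosphate and pyrophosphate by LC–MS/MS, reporting each beside their molar sum.
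4. Label every batch by its measured vitamers.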